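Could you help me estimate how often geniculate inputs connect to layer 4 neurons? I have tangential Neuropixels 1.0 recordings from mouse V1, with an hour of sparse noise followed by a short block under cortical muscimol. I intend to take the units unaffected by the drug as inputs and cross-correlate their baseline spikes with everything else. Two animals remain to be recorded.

Rebuild the input list first. Muscimol in cortex may lower axonal rates by around 80%, so your rule could count real inputs as targets and distort the connection probability.

Select units that continue spiking where surrounding cells have almost stopped, and whose mean waveform has a second peak longer than 1 ms on over 10 channels. Omit ambiguous units from both lists, then compute your correlograms.

Not every lab sees the same suppression. Test it in your remaining animals by finishing with LGN inactivation, which should extinguish true inputs.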